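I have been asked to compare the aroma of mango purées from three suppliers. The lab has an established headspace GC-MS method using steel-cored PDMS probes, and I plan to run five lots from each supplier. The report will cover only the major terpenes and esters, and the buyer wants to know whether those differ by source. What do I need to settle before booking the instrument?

Most people would reach for the established probe method. When would that let me down? Steel-cored probes can miss methanethiol spiked into mango purée at hundreds of µg/kg. For that compound I would use a thin-film SPME device with one glass-jacketed PDMS stir bar, and check recovery with spikes, since results differ between labs. But I am comparing only major terpenes and esters. Neither a missed thiol nor a larger dimethyl trisulfide peak can alter that comparison. I will book the instrument and run the probes as usual.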